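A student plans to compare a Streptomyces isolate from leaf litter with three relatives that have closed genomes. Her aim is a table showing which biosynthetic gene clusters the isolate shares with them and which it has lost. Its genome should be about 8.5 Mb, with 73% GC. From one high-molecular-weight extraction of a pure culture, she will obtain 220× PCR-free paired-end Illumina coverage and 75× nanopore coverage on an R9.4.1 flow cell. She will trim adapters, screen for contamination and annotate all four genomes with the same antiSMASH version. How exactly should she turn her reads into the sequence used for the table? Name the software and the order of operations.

What could put a false loss in her table? A cluster could be broken, collapsed or left out of the assembly. Is the GC content the main danger? I doubt it, since her Illumina library is deep and PCR-free. Are repeats? They matter more. Modular polyketide and peptide synthetase genes contain repeats longer than an Illumina insert, so I want long reads to set the structure. R9.4.1 reads leave indels that can split those genes, but 220× short reads should repair nearly all of them.

Does the usual bacterial finishing routine fit? Only partly. It expects a circle, and Streptomyces chromosomes are normally linear. Their ends carry inverted repeats that can outrun even nanopore reads. An assembler may merge the two copies or detach an arm. Would that affect this table? It could, because the arms hold many of the variable clusters. Linear plasmids can carry clusters too, so keeping only the largest contig would be a mistake.

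I am fairly confident that a long-read assembly with short-read polishing will serve her well. She should basecall with a Dorado release that supports the R9.4.1 super-accuracy model. She should trim with Porechop and fastp, screen for contamination, and drop nanopore reads under 1 kb with Filtlong. Next she should assemble with Flye in nano-hq mode and run Medaka once with the matching model. Then she should align each Illumina read file separately with BWA-MEM, keeping all alignments, and run Polypolish followed by Pypolca in careful mode. All genuine contigs go into antiSMASH, with the same gene caller for all four genomes.

I would add two precautions. Before polishing, she should inspect the ends using Bandage and read depth, leaving linear replicons uncircularized and unrotated. Before scoring a cluster as absent, she should map her reads to the relative that carries it and confirm that its unique genes lack coverage.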